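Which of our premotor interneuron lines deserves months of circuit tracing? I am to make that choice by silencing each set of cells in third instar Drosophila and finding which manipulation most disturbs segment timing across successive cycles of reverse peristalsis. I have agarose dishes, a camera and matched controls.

My ranking depends on getting backward runs. Left alone, larvae rarely reverse and mostly stop within two waves, so I would be choosing from scraps. Tying one filament of dental floss around the thorax induces runs. I'll pilot that on about ten larvae per genotype, requiring at least three consecutive waves and recovery after untying. Then I'll film the denticle bands, calculate segment phases relative to A7 and record the fraction responding. I will tie controls and silenced animals alike, and choose the line by its phase changes during induced backward crawling.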